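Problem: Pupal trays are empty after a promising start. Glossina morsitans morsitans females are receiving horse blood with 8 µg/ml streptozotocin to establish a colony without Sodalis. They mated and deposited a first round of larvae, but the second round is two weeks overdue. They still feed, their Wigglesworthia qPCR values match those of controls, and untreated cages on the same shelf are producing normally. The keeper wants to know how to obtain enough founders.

Likely cause: The drug concentration has damaged the ovaries. Anywhere from 2.5 to 20 µg/ml ends deposition after one cycle while leaving Wigglesworthia abundant. Direct toxicity is suspected, although the mechanism is unknown.

Confirmation: Dissect several treated and untreated females. Atrophied ovaries alongside normal Wigglesworthia point to toxicity rather than symbiont loss.

Remedy: Protect any pupae already collected, since they may be this batch's only offspring. Restart with newly emerged flies at 0.5 µg/ml, a level that permits continued breeding yet produces Sodalis-free progeny. Include it in each feed, about 48 hours apart, before and after mating at three to four days.

Store pupae by cycle. Accept cohorts that are negative for Sodalis by both single-copy qPCR and microaerophilic culture, provided untreated flies test positive and the other two symbionts remain at control levels. Cross these without antibiotic, then test the next generation and repeat every two weeks.

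Verification: The exact toxic threshold is unknown. Consider the fault fixed only when second-cycle larvae per living female keep pace with the untreated cages.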